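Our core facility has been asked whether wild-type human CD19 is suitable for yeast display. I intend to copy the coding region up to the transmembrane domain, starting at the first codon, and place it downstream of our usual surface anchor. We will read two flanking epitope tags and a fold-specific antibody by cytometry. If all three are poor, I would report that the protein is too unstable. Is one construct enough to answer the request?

All three signals depend on where the insert begins and ends, as well as on the fold between those ends. Your insert includes CD19's own signal peptide and a mostly hydrophobic run next to the membrane. In this orientation, retaining them costs much of both tag signals and almost all conformational binding. They probably undermine folding too. One construct cannot separate that penalty from intrinsic instability.

Make a set of four, retaining both segments, only the signal peptide, only the membrane-proximal run, or neither. Induce the set three separate times and read all three signals side by side. Check with heated and cooled cells that antibody binding depends on folding.

Expect the insert with neither segment, P20 to P278, to perform best. It displays well, yet its antibody staining remains close to background, and that residual defect does belong to the wild-type ectodomain.

Base your report on the trimmed construct. If the requester needs strong binding, recommend mutagenizing that version and sorting for antibody signal relative to display.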